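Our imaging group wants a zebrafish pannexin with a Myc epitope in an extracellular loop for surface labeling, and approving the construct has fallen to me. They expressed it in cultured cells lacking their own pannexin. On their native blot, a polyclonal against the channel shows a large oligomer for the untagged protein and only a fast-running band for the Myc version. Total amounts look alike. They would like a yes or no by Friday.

A native blot reports antibody binding, and binding can change with assembly state. Their serum could therefore recognize loose subunits well yet overlook the tagged oligomer, whose epitopes may be disrupted or covered. Similar total amounts do not help me, and rejecting the construct now could waste a good reagent.

I will ask for one fresh extract blotted twice, with the serum on one copy and anti-Myc on the other. Both need native titrations and several exposures. Empty cells, untagged channel and a working terminally tagged version will be the controls, and we should verify surface delivery and solubilization.

Since Myc might be just as inaccessible, I also want currents recorded against empty cells, at modest expression.

If either antibody specifically finds the oligomer, at least some assembles. If neither does but currents persist, it might be masked, rare or fragile in detergent, or something smaller might conduct. A second SDS dimension could help there. I will fail it for assembly or stability only if both antibodies see small forms alone and the currents suffer too.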